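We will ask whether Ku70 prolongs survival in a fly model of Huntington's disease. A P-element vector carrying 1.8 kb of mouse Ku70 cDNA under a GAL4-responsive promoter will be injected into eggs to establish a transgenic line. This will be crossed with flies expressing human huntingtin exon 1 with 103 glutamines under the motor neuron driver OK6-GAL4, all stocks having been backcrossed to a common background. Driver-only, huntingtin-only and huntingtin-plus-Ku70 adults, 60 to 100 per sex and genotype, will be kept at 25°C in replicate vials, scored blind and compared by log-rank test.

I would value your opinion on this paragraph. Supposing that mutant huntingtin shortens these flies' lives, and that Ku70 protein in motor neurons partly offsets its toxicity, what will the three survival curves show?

Let's imagine that our curves misled us even though the driver-only flies aged normally and the huntingtin flies died early. What would those two groups have missed? Neither tells us anything about the new Ku70 insertion.

A P element lands at an uncontrolled site, so our one line could express poorly, and we would see no rescue from a protein that really does protect. It could also disrupt a gene affecting lifespan. But these constructs usually express when GAL4 is present, and a single heterozygous insertion rarely shifts survival enough to cancel a real rescue. The 1.8 kb cDNA is also the right size for the Ku70 coding sequence. Confirming expression, or using a second line, would be a sensible check, but we have no particular reason to expect failure.

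Next we might ask whether two responsive transgenes compete for GAL4, lowering huntingtin expression in the rescue group. GAL4 would have to be nearly limiting for one additional construct to matter much, which is not the usual case. Any such effect would slightly enlarge the rescue without changing the order of the curves. A neutral UAS-GFP transgene alongside huntingtin would measure it if we wanted to assign the gain precisely.

So, given our suppositions, the plan is sound and we should see three ordered curves. The huntingtin-only curve will fall first, the driver-only curve will fall last, and the huntingtin-plus-Ku70 curve will lie between them, shifted towards longer life without reaching the control. We expect that order in both sexes, analysed separately because their baseline lifespans may differ. With 60 to 100 flies per group, the log-rank test should detect a moderate rescue, roughly 10 to 15% in median lifespan, although the actual size of the gap is for the experiment to tell us.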